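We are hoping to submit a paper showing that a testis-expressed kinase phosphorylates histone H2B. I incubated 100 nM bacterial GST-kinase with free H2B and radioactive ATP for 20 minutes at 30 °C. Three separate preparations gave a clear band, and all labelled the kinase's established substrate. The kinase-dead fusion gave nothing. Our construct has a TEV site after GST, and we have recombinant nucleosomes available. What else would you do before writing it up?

The usual approach accepts repeatable labelling with good positive and kinase-dead controls, but those cannot distinguish the kinase's own specificity from that of its GST-fusion preparation. The preparation may label an extra protein while acting normally on the established substrate, and mutation abolishes both activities. Nobody knows how common this is, so check directly.

Your priority is to treat half of one preparation with TEV, remove GST and protease, and mock-treat the remainder. Verify intact, cleaved kinase on a stained gel. Make a small-tag version too, ideally also in another host.

Titrate each form on H2B and the established substrate, keeping molarities, times and exposures matched. Within the linear range, divide background-corrected H2B signal by established-substrate signal. Then test your nucleosomes, alongside any kinase known to modify the same site.

If the ratios agree, report direct phosphorylation in vitro with its relative efficiency. If H2B alone goes blank after cleavage, report activity dependent on the tagged preparation under these conditions. If both go blank, suspect that handling damaged the enzyme.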